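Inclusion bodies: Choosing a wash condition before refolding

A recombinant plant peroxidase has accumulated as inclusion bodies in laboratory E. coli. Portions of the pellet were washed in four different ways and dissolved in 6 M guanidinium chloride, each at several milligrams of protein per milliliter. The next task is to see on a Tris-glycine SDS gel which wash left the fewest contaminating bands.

Protein in moderately concentrated guanidinium can still enter a gel while dodecyl sulfate precipitates above it. Buffer exchange is therefore often avoidable, but loading at 6 M and walking away risks blocked wells and poor stacking.

Mix an aliquot of each preparation with an equal volume of water, so that all four sit at 3 M and run comparably. Check that the protein stays dissolved. Boil 16 µL with 4 µL of 5× Laemmli buffer and promptly load matched protein amounts.

Watch the gel at 80 V. Only when a deposit has developed and the tracking dye has passed into the stacker should you shut off the power and pipette buffer through the wells. Doing so too soon can rinse away the sample. Refill the gel compartment with new running buffer to get rid of excess salt, then run and stain as usual.

Misshapen lanes call for a salt check and smaller loads, and faint ones for an input check and a later flush. If these fail, precipitate with ethanol. This handling is not well established for inclusion bodies, so before ranking washes, compare known proteins with and without guanidinium in well-spaced lanes.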